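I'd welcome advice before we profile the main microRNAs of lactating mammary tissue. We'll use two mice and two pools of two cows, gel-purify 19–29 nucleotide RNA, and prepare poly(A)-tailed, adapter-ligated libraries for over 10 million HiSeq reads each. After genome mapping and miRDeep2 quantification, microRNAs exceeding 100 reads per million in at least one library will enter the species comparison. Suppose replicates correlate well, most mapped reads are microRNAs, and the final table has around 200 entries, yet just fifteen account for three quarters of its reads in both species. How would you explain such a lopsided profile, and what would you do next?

The first question is whether lactating mammary tissue suits the method. Tailing and ligation rely on an accessible 3′ hydroxyl and a 5′ phosphate, while miRDeep2 assumes animal-type hairpins. Mouse and cow microRNAs meet these conditions. Fragments of abundant milk protein transcripts could crowd the gel slice, but that would leave microRNAs a minority of mapped reads, contrary to the supposed result.

Ligation and PCR preferences are a more credible concern, because they would recur across replicates and in conserved sequences from both species. They can shift individual counts severalfold or more and reorder the leaders. Here, however, the top fifteen average 5% each, against about 0.14% for the rest, a roughly 37-fold gap. Bias is unlikely to explain all of that, particularly as tailing avoids 3′ ligation and cellular microRNA abundances naturally span orders of magnitude.

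The likeliest explanation is an ordinary, strongly skewed microRNA population in a differentiated tissue dominated by secretory epithelium. The species comparison should proceed, matching orthologues by mature sequence, checking how many leaders are shared, and using normalisation robust to dominant entries. Plausible leaders include miR-148a and the let-7, miR-30 and miR-200 families. Where an exact rank or species difference matters, it should be confirmed by RT-qPCR against synthetic standards.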